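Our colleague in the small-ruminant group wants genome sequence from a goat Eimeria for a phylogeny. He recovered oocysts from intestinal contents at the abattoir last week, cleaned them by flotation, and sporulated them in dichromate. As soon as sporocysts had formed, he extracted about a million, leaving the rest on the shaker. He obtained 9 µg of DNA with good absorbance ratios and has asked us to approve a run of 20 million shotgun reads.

I would hold this order, because the generous yield is a warning. A million sporulated E. tenella oocysts contain about 0.5 µg of DNA. Unless the goat species has a vastly larger genome, most of his extract is foreign, and absorbance cannot distinguish goat or bacterial DNA from parasite DNA. The run could return almost nothing useful.

The remedy is already on his shaker. He should leave those oocysts in 2% potassium dichromate at about 21°C until roughly five weeks after collection, without freezing them, and then wash, bead-beat and extract. That wait can lift nuclear coverage by well over tenfold, probably because contaminating DNA degrades. Little of the improvement has happened by the end of sporulation. He should expect less total DNA, and he need not fear losing a meaningful share of reads to mitochondria or apicoplasts.

Support for five weeks is slim and comes from E. tenella. He should therefore follow parasite nuclear copies per nanogram by qPCR each week, extract once the curve flattens, and size the full run from a shallow pilot.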